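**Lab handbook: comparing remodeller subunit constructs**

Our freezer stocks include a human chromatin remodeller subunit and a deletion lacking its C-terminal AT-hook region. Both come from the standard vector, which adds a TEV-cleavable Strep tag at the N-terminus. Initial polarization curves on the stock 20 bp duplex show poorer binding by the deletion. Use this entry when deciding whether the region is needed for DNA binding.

1. Predict DNA contacts along the whole chain, because a secondary site may sit beside the tag.
2. **Cleave both proteins, then remove the tag, TEV and uncut material.** This matters most. An obstructed secondary site can go unnoticed in the intact subunit yet cripple the deletion, so sharing a vector is insufficient. If cleavage fails, make both with C-terminal tags as well.
3. **Measure every preparation on 20, 40 and 60 bp duplexes.** Use about 1 nM probe with matched buffer and GC content. Longer DNA accommodates extra contacts and can change which protein binds better.
4. Compute R = KD(deletion)/KD(intact), then R(tagged)/R(untagged). A departure from one exceeding replicate error shows that the tag distorts the comparison. Prefer the untagged value.
5. Check oligomerization by SEC-MALS, because deletions can also break dimers.
6. For cell work, test fusions at each end, since normal localization does not exclude obstruction.
7. Record "required" only when binding vanishes under every condition, and "contributes" when it weakens. A single tested arrangement supports a claim about that fusion alone.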